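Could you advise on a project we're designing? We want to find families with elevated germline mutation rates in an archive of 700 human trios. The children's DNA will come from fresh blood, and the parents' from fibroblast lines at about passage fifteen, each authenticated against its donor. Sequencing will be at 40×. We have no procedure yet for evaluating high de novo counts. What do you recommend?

Mislabelled lines are what most people would ask about, but your authentication answers that.

My concern is that the cells representing each ancestor have been dividing and competing. If the winners have discarded some DNA, the sample no longer shows everything its donor could pass on, and inheritance is mistaken for mutation.

This is established for parental blood, where a clone with a deletion can generate hundreds of apparently new variants that pass standard filters. Cultures can also become clonal, so I suspect your fibroblasts could inflate counts too, though I can't say how often. You might then attribute to a germline something that happened in a flask.

Before interpreting any extreme count, check for loss of the transmitted haplotype from the parental sample. Plot the child's calls by position, and wherever they cluster, look for lost heterozygosity in one parent's line, even if depth is normal. Test uncultured tissue from that parent if available, where inherited variants should appear as heterozygotes. Mask the region, and pursue hypermutation only if a dispersed excess remains after allowing for parental ages.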